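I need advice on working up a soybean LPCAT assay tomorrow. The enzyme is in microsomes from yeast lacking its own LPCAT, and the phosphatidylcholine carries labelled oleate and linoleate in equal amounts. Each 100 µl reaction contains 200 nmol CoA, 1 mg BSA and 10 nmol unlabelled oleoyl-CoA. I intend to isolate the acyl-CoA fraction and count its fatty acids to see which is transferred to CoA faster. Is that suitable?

Yes, counting the acyl-CoA fraction suits this experiment. It becomes misleading with ricinoleate, whose CoA ester is hydrolysed rapidly by yeast thioesterases and is barely protected by BSA. In that case the free acid must be added in and its CoA dependence checked. Your substrates are oleate and linoleate, ordinary unsaturated C18 groups whose CoA esters remain recoverable with this much BSA, so go ahead as planned.

Incubate for an hour at 30 °C, with empty-vector microsomes in parallel. Extract with acetic acid and chloroform/methanol, and keep the denatured BSA together with the aqueous phase, since most of the acyl-CoA is bound to it. Wash three times with chloroform to remove remaining labelled phosphatidylcholine. Saponify, acidify and extract the fatty acids, then separate oleate from linoleate, for example by silver nitrate thin-layer chromatography, and count them.

For each one, subtract the empty-vector dpm and divide by its specific radioactivity. Because the substrates were supplied equally, the ratio of the two amounts gives the enzyme's preference under these conditions.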